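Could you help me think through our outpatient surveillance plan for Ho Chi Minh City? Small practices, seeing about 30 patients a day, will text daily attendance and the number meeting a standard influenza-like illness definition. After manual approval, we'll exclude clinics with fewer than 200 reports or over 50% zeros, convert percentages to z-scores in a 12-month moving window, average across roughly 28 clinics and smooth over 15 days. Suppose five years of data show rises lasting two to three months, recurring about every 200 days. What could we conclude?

The natural reading is that influenza-like illness rises and falls across the city roughly every 200 days, drifting through the calendar from year to year.

That would fail if the texts were mostly arbitrary numbers, and manual approval would not catch plausible guesses. Counts are also noisy at 30 patients a day. However, independent errors shrink roughly fivefold when averaged across 28 clinics, and 15-day smoothing turns daily noise into irregular wiggles lasting a few weeks. To produce rises lasting two to three months, recurring about nine times, many separate practices would have to misreport in the same direction on the same schedule, which is implausible. Careless reporting would mainly blur a real pattern. The 12-month window also passes both annual and 200-day cycles at similar strength, so it would not hide one in favour of the other.

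The natural reading holds. Over these five years, the clinics would be tracking shared, non-annual waves of influenza-like illness, from whichever respiratory viruses were circulating, about six to seven months apart.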